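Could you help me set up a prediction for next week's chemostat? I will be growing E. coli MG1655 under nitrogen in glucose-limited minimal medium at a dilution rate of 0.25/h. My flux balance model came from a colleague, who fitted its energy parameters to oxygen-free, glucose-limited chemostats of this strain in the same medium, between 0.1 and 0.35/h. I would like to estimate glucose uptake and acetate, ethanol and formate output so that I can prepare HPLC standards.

The usual approach is to close oxygen uptake and keep the existing ATP maintenance, which goes wrong when that maintenance was fitted aerobically. Such a fit absorbs overestimated ATP production and reaches about 70 mmol/gDW/h in fast growth, whereas the anaerobic total stays near 20 across growth rates.

Your colleague, however, fitted oxygen-free cultures with your strain, medium and limitation, and 0.25/h lies within the fitted range. Keep the parameters and proceed normally.

Set oxygen uptake to zero and fix growth at 0.25/h, since growth equals dilution rate at steady state. Minimize glucose uptake and read off the secretion fluxes. Multiply each by your expected biomass concentration and divide by the dilution rate to estimate its concentration in the broth. Prepare standards that bracket those values generously, remembering that sparging can strip some ethanol.

Maintenance estimates are not consistent across laboratories, so compare your first steady-state samples with the predictions as a routine check. Nothing you describe calls for a new fit beforehand.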